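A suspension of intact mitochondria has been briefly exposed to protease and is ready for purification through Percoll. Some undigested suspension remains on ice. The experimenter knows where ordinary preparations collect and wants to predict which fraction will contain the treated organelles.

A particle bands according to its overall density, attachments included. For a mitochondrion of volume V and density D carrying foreign membrane of volume v and lower density d, this is (VD + vd)/(V + v). Cutting protein tethers reduces v, so density rises even as mass falls. Because 25% and 35% Percoll differ by only about 0.01 g/mL, intact organelles can drop from 25%/35% to 35%/50%. Therefore, include a 50% cushion, run the undigested suspension alongside, and assay both interfaces. The mechanism remains an inference, and shifts outside Acanthamoeba need checking.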